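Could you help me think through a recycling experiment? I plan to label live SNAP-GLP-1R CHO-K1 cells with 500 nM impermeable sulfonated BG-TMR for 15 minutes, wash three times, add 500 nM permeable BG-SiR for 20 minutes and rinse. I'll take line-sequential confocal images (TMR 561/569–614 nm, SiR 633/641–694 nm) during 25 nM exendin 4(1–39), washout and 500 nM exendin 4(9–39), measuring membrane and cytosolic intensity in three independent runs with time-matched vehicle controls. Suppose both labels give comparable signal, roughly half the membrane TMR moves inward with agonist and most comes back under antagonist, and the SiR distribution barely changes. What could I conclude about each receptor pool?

Each SNAP tag reacts covalently with one benzylguanine substrate, so a receptor keeps whichever colour it receives first. Sulfonated BG-TMR cannot cross the membrane and marks receptors exposed at the surface during the first incubation. BG-SiR then enters the cell and labels the remaining free tags, mainly those on intracellular receptors. The colours therefore record where receptors were at labelling, wherever they travel afterwards.

Could one dye appear in the other's channel and confuse that assignment? TMR is essentially unexcited at 633 nm, and although SiR absorbs weakly at 561 nm, it emits almost nothing at 569–614 nm. Line-sequential acquisition keeps TMR's red emission tail out of the SiR image, because the 561 nm laser is off while SiR is recorded. With comparable signals, any leakage is far too small to mimic or hide the movement of half a pool. Your result would agree with this, since substantial TMR leakage would make the SiR image appear to move too.

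You could conclude that the original surface pool internalises in response to exendin 4(1–39), with roughly half leaving the membrane relative to vehicle, and that most of that fraction recycles after washout while exendin 4(9–39) blocks restimulation. Because only the original surface receptors carry TMR, the recovery represents the return of those same receptors and cannot come from new synthesis. The remainder is still inside at your last time point, and these images would not tell you whether it is recycling slowly or heading for degradation.

The pre-existing intracellular pool shows little net redistribution under either ligand and is not appreciably recruited to the surface over this period, although it may still move between internal compartments. In these cells, surface receptors are replenished through recycling of the internalised pool, while the intracellular pool largely stays inside.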